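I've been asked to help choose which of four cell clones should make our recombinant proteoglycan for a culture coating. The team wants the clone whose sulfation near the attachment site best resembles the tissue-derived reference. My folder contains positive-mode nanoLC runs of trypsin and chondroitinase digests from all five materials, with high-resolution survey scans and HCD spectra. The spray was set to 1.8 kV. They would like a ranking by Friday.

Rank the clones from the positive-mode precursor masses already in hand. I was tempted to request negative-mode reruns, but sulfate's fragility shows mainly during HCD, and loss from a gentle spray appears limited. Reruns would cost days and identify peptides poorly. Counting from fragments would be worse, since every clone could look undersulfated.

I'll let HCD establish the peptide, then take the neutral monoisotopic precursor mass M, less adducts and other modifications. The count is (M − peptide − 993.2809 − 379.1115k)/79.9568, with k disaccharides beyond the unsaturated hexasaccharide. I need an integer composition within 10 ppm, and I must discount phosphate wherever a fragment lies 212.0086 Da above the bare peptide. Then I can compare peak-area distributions of sulfate number with the reference, matching site and chain length.

The evidence for limited loss comes from just one setup, so I'll first overlay chromatograms one sulfate apart. Separate peaks would reassure me. If strong lighter peaks exactly shadow heavier ones, I'll treat the counts as minimums and repeat with a softer source before ranking.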